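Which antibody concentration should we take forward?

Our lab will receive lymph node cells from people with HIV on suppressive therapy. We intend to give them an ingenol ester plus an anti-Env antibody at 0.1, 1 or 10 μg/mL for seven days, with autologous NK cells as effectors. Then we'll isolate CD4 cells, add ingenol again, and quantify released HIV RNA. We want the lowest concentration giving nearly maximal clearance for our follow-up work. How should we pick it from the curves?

First establish, donor by donor, that cells given ingenol and an isotype antibody still release enough RNA for you to see the reduction you expect. A curve that is flat at the assay floor can look like saturation at the lowest dose, or like an antibody that does nothing.

The concern comes from indolactam, which also activates PKC. In blood cells from about one in two suppressed donors, pretreatment with it reduces the response to a second dose without any antibody, possibly by depleting or desensitizing the responding cells. Whether your ingenol-treated node cells follow suit is something your controls will have to tell you.

For every donor and run, prepare replicate wells of vehicle, ingenol alone, ingenol plus isotype at each concentration, and ingenol plus anti-Env at each concentration. Keep NK cell numbers equal and antiretrovirals present. Isolate CD4 cells on day seven, give all wells the same ingenol dose used in pretreatment, and harvest supernatants on day ten. The vehicle wells get this final stimulation too.

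Ingenol alone versus vehicle tells you whether the baseline moved. Anti-Env versus its matched isotype gives you the dose curve. Don't normalize that curve to vehicle, as any ingenol effect would then inflate the antibody's apparent potency.

Next, multiply each isotype mean by the fraction you expect to remain, say 0.3 for a 70% reduction. If that value is unquantifiable, or the gap is lost in replicate variation, mark a flat curve inconclusive. A repeat with more cells or replicates is worth trying. Otherwise, believe the curve, flat or not, even where ingenol lowered the baseline. Label it as added reduction in inducible RNA under your conditions, since it does not count cleared cells.

Plot everyone, grouping donors with and without the ingenol drop. Provided the interpretable curves show a benefit, take forward the lowest concentration that comes close to their maximum reduction.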